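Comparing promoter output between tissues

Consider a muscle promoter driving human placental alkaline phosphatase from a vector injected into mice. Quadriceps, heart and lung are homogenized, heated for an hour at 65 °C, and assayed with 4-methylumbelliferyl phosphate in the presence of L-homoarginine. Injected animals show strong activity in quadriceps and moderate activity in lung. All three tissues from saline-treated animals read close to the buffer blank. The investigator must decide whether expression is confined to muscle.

Residual activity can mislead when a tissue's own phosphatase withstands heat and inhibitor, as can happen in mouse kidney. Such background shows itself in animals given no vector. Here the tissue in question is lung, and its saline controls read low, so the ordinary interpretation holds. Normalize activity to protein, subtract the saline lung mean from the treated lung mean, and attach a confidence interval. A clear excess indicates reporter expression in lung, meaning that expression extends beyond the intended muscles with this vector, route and dose.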